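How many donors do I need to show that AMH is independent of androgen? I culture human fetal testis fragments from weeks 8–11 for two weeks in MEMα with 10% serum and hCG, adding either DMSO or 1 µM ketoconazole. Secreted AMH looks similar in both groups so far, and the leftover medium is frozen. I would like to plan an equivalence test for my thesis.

Before calculating a sample size, find out whether you lowered androgen. hCG can conceal the suppression you expect from ketoconazole, possibly because stimulated Leydig cells compensate for incomplete inhibition. More donors cannot rescue a comparison between two androgen-replete groups.

Run your frozen medium for testosterone and androstenedione by LC-MS/MS. Express the percentage fall as 100 × (1 − treated/mean DMSO value for that fetus). If there is little fall, your AMH result says little about androgen dependence.

For new tissue, drop hCG from the shared medium and give 1 IU/mL only to a separate stimulation group. Match DMSO at 0.1%, change the medium every 48 hours, and pool each fragment's collections over 14 days. Unstimulated output is sufficient even in the second trimester, and at your ages ketoconazole should remove roughly two thirds of it. Add a 1 µM flutamide group to test receptor dependence.

Experience varies among labs, so verify the interference by comparing DMSO and ketoconazole with and without hCG. Base your sample size on demonstrably suppressed cultures, where AMH may well fall.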